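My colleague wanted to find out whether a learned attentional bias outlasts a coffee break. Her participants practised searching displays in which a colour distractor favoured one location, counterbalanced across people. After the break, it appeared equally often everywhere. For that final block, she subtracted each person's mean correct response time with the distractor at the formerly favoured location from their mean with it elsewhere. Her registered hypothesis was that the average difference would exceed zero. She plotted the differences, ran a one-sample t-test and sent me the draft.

The analysis suits the hypothesis, and she can proceed.

I considered whether the difference score needed adjusting for attentional capture. That matters when researchers ask whether people with larger scores also do better on something else. Highly distractible people have more room to benefit, so the score carries capture's associations with it. Such work also needs reliability checked without bivariate outliers, because a few unusual people can make the ranking look stable.

What she registered is a test of the sample's average. Everyone serves as their own control, and no conclusion depends on who scored above whom. Differences in distractibility may change the size of individual benefits, but they would not favour a counterbalanced location without some effect of its history. Low split-half reliability would not invalidate her test either.

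She should report the mean difference, its confidence interval and t = mean / (SD / √n), along with the usual accuracy comparison. An interval above zero supports her conclusion that the bias persisted through the break.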